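Can preparing a sample remove the thing you came to see? Microbiologists sometimes add EDTA to help a fluorescent protein reach the bacterial wall. Yet some species that glow without it go dark with it, possibly because it strips the surface layers bearing the binding sites, or takes away necessary metal ions.

Cell biologists break cells open and wash the nuclei to find out what sits on chromatin. The loosely held regulator YAP1 slips off along the way and appears mostly soluble, while tightly held histones stay behind and suggest that all is well.

In both cases, an absence made at the bench passes for a fact of nature. Now try a problem from vision.

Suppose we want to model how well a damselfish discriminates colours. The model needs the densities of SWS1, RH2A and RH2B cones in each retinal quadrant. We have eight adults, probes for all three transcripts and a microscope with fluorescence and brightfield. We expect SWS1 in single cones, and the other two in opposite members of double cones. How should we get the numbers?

Wholemount hybridization is tempting, but its processing is our EDTA or our nuclear wash, and the protruding photoreceptors are what can probably be lost. The remaining cells may label beautifully, reassuring us just as the histones did. Densities can come out patchily low, and our model would predict poor discrimination wherever the tissue suffered most.

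So give the two eyes different jobs, marking the orientation of each. Hybridize one, and verify the opsin assignments in intact patches of every quadrant. Fix the other without hybridizing it, and tally single cones and double-cone pairs at about 200 systematic random sites. If the assignments hold, single-cone density gives SWS1, and pair density gives RH2A and RH2B alike.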